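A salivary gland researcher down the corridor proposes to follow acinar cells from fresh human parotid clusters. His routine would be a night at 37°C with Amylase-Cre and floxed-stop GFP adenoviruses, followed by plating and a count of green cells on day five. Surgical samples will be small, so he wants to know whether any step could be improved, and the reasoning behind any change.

His warm exposure may sacrifice labelled cells. In human pancreatic exocrine clusters, the same viruses mark more cells when the night is spent at 4°C and plating is warm. In parotid tissue that is a possibility to check.

Why cold helps the pancreatic cells is unsettled. It does preserve their amylase transcripts and protein, which suggests that the promoter is silenced later and more cells make Cre on rewarming. That account is only partly tested. Warm clusters also compact into spheres, so cold might instead improve virus delivery. The procedure is the same whichever is right.

He should split one sample between overnight exposures at 4°C and 37°C, starting with a multiplicity of infection of 100 per virus. At both temperatures he needs replicates of the pair and of the reporter alone. He should then wash, plate directly at 37°C, and score the green fraction on day five. This reveals whether cold helps, without identifying the cause. Given dark reporter-only wells, he should choose cold if it wins by more than the replicate spread, and otherwise keep his routine.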